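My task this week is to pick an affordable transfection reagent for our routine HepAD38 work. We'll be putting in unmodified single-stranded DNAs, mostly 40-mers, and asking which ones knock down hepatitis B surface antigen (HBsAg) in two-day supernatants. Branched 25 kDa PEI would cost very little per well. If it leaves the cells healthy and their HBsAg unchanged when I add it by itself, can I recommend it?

That test would pass PEI for the wrong reason. So would a trial with a plasmid, or with the oligo by itself. The trouble appears only when branched PEI and short DNA are combined: a 40-mer that targets nothing then takes HBsAg in these cultures down to roughly half, with viability intact. We could spend months following up false hits.

Could I just use less DNA? I can't count on that, since with a simple repeat of 30–40 nucleotides the suppression is about the same across doses.

X-tremeGENE 9 and One-step DNA Transfecter both get single strands into HepAD38 without depressing HBsAg, so those are the two prices to compare. We'll still put a non-targeting strand on every plate.

If the budget forces PEI on us, my first move will be to try a non-targeting complex as the baseline, with the working oligo's length, strandedness, chemistry, dose and PEI ratio. I'd check it beside PEI-only wells, expecting about half their signal. For now, I'm requesting quotes for the other two reagents and recommending whichever costs less per well.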